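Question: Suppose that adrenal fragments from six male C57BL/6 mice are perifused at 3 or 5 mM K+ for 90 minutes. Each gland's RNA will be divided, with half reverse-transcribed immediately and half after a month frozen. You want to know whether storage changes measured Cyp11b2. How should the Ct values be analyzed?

Model answer: A stimulus is being applied to isolated tissue from one sex, which may not respond as the whole animal does. Indeed, this step roughly doubles Cyp11b2 in female fragments but apparently not in male ones, so induction assays call for females.

That failure matters only when the conclusion depends on induction. Here the comparison is between halves of one extract, which start with identical transcript levels whether potassium worked or not, and the gene is expressed at baseline.

Keep the males. Subtract each fresh Ct from its frozen partner's, average the two glands' differences for each mouse, and report the mean across the six mice with its confidence interval.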